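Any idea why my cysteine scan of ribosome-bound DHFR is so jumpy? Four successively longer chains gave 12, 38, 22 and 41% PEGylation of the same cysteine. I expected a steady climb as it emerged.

My first suspect is that your four samples contain different amounts of released chain. Stalled complexes vary in stability with their final residue, and free chains can label well regardless of length, which could inflate your 38 and 41%.

To check, pellet through sucrose, label, and run the samples without RNase on a neutral Bis-Tris gel, avoiding boiling. Quantify only peptidyl-tRNA and its shifted partner, using an RNase-treated lane to identify them. If the zigzag disappears, you have your answer. Ending every construct with the same codon, such as valine, helps even out stability.

Next comes incomplete labelling, since variable DTT carryover consumes PEG-maleimide. Rinse the pellets, use fresh reagent at 1 to 2 mM, and compare one, two and four hours on ice, with all four lengths in duplicate. Also label an SDS-denatured aliquot of each. These should all be high and similar, so dips at the first and third lengths would point to carryover or cysteine oxidation.

If the pattern survives, it may well be real. A cysteine near the exit can face the tunnel wall or become covered by partly folded chain, so accessibility needn't climb steadily. Try intermediate lengths and a neighbouring cysteine. Peaks every three or four residues would hint at a helix, while smoothing by a destabilising mutation in the emerged portion would implicate folding.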